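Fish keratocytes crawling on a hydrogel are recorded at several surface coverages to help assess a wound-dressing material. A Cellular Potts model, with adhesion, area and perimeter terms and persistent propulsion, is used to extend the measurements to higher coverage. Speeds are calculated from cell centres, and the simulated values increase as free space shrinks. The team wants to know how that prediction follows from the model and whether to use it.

A cell with N pixels at positions xᵢ has centre R = Σxᵢ/N and measured speed v = |ΔR|/Δt. Neither expression requires adjacent pixels.

The area penalty λ(N − N₀)² is likewise blind to splitting. Extra boundary costs energy, but only a finite amount, which propulsion can repay.

Now suppose a fragment lies beyond a blocking neighbour. Losing one pixel behind and gaining one on that fragment, a distance d ahead, preserves N and advances R by d/N. Repetition carries the cell through the obstacle. Crowding supplies more such obstacles, so it can inflate v enough to invert the trend.

The test follows from removing this route. At each density ρ, view the labels and count cells with multiple connected components, respecting periodic boundaries. Rerun with only a connectivity constraint added, and calculate D(ρ) = v_original − v_connected. Because the constraint also affects free movement, check isolated cells and recalibrate as needed before attributing D to fragmentation.

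This argument does not give D's size, so measure it across plausible propulsion and adhesion settings. Use the predicted increase only if whole cells preserve it, particularly when persistence fails to rise too.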